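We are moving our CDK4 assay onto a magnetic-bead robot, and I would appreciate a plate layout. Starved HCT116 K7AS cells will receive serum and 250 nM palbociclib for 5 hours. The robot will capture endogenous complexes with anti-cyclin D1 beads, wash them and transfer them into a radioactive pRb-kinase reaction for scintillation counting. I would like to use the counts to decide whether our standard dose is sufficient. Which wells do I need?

You need a second set of capture wells and some lysate kept off the robot. With these cells and this treatment, activity and activating T172 phosphorylation persist in cyclin D1 pull-downs but fall in p21 pull-downs. Automation collects the same complexes, so cyclin D1 counts alone could make an adequate dose look useless. The split is reproducible, but it rests on blots that give no numerical effect size, so do not preset a percentage cutoff.

1. Prepare starved cells, serum plus vehicle, serum plus 250 nM palbociclib, and serum plus 20 µM roscovitine. Keep the drugs present throughout the 5 hours.

2. Reserve an aliquot of each lysate before capture and blot it for pRb phospho-T826 and total pRb. This blot decides the dose. The expected drop at 250 nM has only anecdotal backing, so verify that serum increases the signal and palbociclib reduces it against vehicle.

3. Load equal portions of the remainder onto anti-cyclin D1 and anti-p21 beads. Include control IgG wells for background.

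4. Count kinase activity from each capture, and use matching wells to measure T172 phosphorylation relative to recovered CDK4.

5. Check the roscovitine sample. Cyclin-bound CDK4 should lose T172 phosphorylation, showing that your workflow can detect reduced activation.

6. Compare each capture with its own vehicle wells and report two results, without averaging them. Lower p21 counts reveal a change that cyclin D1 capture misses, but other treatments lower them too, so they are not specific proof of CDK4/6 inhibition.

If phospho-T826 remains high, revisit concentration and timing first. If phospho-T826 and both sets of counts fall, the captures do not diverge in your setup. If phospho-T826 falls and the cyclin D1 wells still count high, keep 250 nM as your standard dose.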